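"The drug does nothing to this mutant" is a tempting verdict when Yoda1 fails to open an altered PIEZO1 channel in resting cells. Yet when this force sensor is stretched, the drug can still prolong its current, possibly through a newly exposed site. Any compound can look inert if its target is examined only while idle.

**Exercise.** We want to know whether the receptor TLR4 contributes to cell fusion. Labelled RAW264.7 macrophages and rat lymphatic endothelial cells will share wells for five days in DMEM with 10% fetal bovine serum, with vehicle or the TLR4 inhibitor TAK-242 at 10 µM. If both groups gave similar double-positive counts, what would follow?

**Solution.** The inhibitor is being judged in an unchallenged system, where a process that needs provocation offers almost nothing to block. TAK-242 stands in for Yoda1, and the nourished culture for the resting channel. With even vehicle wells below 2% double positives, we could wrongly dismiss TLR4.

The effective challenge here happens to be serum withdrawal, which may mimic tissue stress. Attach the cells overnight in 5% serum, wash three times, and transfer them to serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Compare drug and vehicle after five days in that medium. Vehicle wells should then reach about 30%, and the inhibitor should remove roughly three quarters of that signal.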